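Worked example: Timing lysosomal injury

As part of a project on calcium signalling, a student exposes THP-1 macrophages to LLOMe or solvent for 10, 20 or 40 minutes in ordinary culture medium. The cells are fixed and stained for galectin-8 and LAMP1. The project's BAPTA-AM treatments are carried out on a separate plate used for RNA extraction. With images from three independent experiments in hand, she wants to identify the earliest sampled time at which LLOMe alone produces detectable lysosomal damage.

Galectin-8 counts can mislead when a treatment interferes with recruitment of the protein. In particular, BAPTA-AM can suppress the local Ca²⁺ signals on which recruitment may depend, and damage must then be compared using galectin-3. Here, however, the chelator went only into the RNA plate. None of the imaged cells received it, and the question concerns LLOMe alone. The usual galectin-8 analysis is appropriate, and its sensitivity to early damage suits the purpose.

The student should proceed as follows.

1. Confirm that images within each experiment were acquired with the same settings and that the puncta are not saturated.
2. Code the files to conceal treatment, and outline individual cells, excluding those cut by the image border.
3. Segment LAMP1 and galectin-8, applying the same size and intensity criteria to every condition. Inspect several overlays to ensure that diffuse cytosolic staining is not being counted.
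4. Count galectin-8-positive lysosomes in each cell, including cells with none. If lysosome numbers differ between conditions, use the positive fraction instead.
5. At each time and within each experiment, subtract the mean for solvent-treated cells from the mean for LLOMe-treated cells.
6. Plot these differences against time, showing all three experiments. Estimate uncertainty with the experiment as the unit of replication, since cells sharing a coverslip are not independent.
7. Identify the first time at which the increase is consistent across experiments and clearly exceeds the variation among controls.

That time can be reported as the earliest sampled point with detectable lysosomal damage. Injury may have begun before it, so a clear response at 10 minutes would call for shorter exposures if a more precise onset were needed. The existing images are sufficient for the question she has asked.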